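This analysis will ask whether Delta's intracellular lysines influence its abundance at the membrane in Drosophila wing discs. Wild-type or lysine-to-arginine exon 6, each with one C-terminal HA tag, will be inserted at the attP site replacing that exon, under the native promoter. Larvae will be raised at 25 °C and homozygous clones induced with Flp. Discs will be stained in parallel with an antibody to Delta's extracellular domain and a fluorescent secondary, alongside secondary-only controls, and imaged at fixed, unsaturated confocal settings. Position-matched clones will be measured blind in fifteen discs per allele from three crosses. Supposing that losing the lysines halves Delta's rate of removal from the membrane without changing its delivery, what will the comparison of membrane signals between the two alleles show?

I'll start with the balance at the membrane. At steady state, the amount of Delta equals its delivery rate divided by its removal rate constant. If delivery stays the same and that constant halves, the surface pool doubles. Clones grow for days, much longer than Delta takes to turn over, so protein inherited from the heterozygous parent cell shouldn't matter.

Could the HA tag or the insertion scar change expression or trafficking? Either might, but both alleles carry the same tag at the same site under the same promoter. To erase a twofold difference, those features would have to affect the alleles very differently, or largely disable lysine-dependent removal in the control. That is unlikely for a short tag that contains no lysine and so cannot give the mutant a replacement lysine for ubiquitination. Detection also uses the unchanged extracellular domain, so I expect equal antibody binding.

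I also wonder about endosomal Delta, which will stain if the discs are permeabilised. Vesicles close to the cell boundary could add to the measured signal and compress the ratio. However, they mostly appear as distinct puncta, and would have to dominate the apical cell outlines to conceal a doubling. Position matching handles Delta's strongly patterned expression across the disc.

I therefore expect the lysine-to-arginine clones to show clearly brighter membrane staining, roughly twice that of the tagged wild-type clones after background subtraction, and perhaps slightly less because of nearby intracellular signal. The comparison should correctly show that the lysines limit Delta's membrane abundance.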